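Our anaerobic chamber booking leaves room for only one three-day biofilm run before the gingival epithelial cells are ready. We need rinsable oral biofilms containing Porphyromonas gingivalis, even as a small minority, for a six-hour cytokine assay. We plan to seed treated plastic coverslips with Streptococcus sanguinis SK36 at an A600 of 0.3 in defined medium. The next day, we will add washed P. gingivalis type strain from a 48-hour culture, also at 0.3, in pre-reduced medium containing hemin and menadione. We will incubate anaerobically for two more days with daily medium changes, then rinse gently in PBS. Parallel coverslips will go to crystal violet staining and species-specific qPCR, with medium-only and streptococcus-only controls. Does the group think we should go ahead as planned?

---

The most obvious threat to your P. gingivalis is hydrogen peroxide, which S. sanguinis produces and uses to suppress its neighbours. However, it makes that peroxide mainly through pyruvate oxidase, which needs oxygen. Your two species meet in pre-reduced medium inside an anaerobic chamber, so production should be negligible. Even if the streptococci saw some air on the first day, changing the medium would remove most of what had accumulated.

Acid is the next consideration, because streptococci ferment sugar and P. gingivalis grows best near neutral pH. Depending on your sugar content and buffering, its growth could slow between feeds. That would matter if you needed it to expand from a tiny inoculum or dominate the community. But an A600 of 0.3 supplies on the order of hundreds of millions of cells per millilitre, and retaining just one in a thousand would leave around a hundred thousand for each millilitre added. Daily changes limit acid accumulation, and you only need a minority population. The same margin covers a lag from using a 48-hour culture, which is an ordinary age for this slow grower, and you are supplying the hemin and menadione it needs.

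That leaves whether the film will stay on through rinsing. S. sanguinis is an early coloniser that adheres to treated plastic, it has a day to establish itself, and P. gingivalis can attach to oral streptococci. A gentle PBS rinse will remove loose material, but should leave an attached layer, and a six-hour cytokine assay does not require a thick one. Crystal violet against the medium-only control will show retained biomass, while species-specific qPCR against the streptococcus-only control will show whether P. gingivalis is there.

Yes, go ahead as planned. I am fairly confident that this run will give you rinsable biofilms, probably dominated by streptococci, with the small P. gingivalis population you need in time for your epithelial cells.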